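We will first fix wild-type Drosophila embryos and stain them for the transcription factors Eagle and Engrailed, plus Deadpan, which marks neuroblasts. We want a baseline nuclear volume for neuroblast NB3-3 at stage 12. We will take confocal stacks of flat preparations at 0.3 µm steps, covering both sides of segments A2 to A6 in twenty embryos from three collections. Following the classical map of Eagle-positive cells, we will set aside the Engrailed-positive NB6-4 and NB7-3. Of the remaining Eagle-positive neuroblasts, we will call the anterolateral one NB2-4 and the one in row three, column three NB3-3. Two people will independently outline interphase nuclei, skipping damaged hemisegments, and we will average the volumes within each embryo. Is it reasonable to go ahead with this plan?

Your baseline depends most on whether the cell you measure is really the one on the map. Eagle marks four neuroblast lineages, NB2-4, NB3-3, NB6-4 and NB7-3, and Engrailed removes the last two. Their progeny can also carry Eagle, and including those small nuclei would pull the average down, but Deadpan separates the neuroblast from its neighbouring daughters. That leaves two candidates. Germ band retraction shifts cells during stage 12, yet you only need the relative positions of this pair, with Engrailed stripes and the midline for orientation. Occasional swaps are possible, but a systematic one seems unlikely.

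The cells could also differ in age and cell cycle phase. Nuclei grow through interphase, and embryonic neuroblasts shrink over successive divisions, so some spread is inevitable. Excluding mitotic cells removes those without a definable nuclear boundary, and sampling up to ten hemisegments per embryo averages over the rest. Thoracic and abdominal NB3-3 behave differently, but keeping to A2 through A6 avoids mixing them. Averaging within embryos then gives you twenty values without treating every nucleus as independent.

A fixed, mounted nucleus is also not quite a living one, since processing can shrink it and confocal blur stretches it in depth. For a nucleus roughly five micrometres across, your step size gives about seventeen sections, which is ample for outlining. A flat preparation keeps the cells near the coverslip, limiting optical distortion, and skipping damaged hemisegments removes obviously crushed ones. The remaining bias would matter for a claim about absolute volume in life, but it should be largely shared by later samples prepared the same way. Two independent observers will show how much the choice of boundary contributes.

I am fairly confident that none of these concerns undermines a baseline for fixed stage 12 embryos. The markers and positions identify the cell adequately, and the sampling suits the question, so it is reasonable to go ahead as planned.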